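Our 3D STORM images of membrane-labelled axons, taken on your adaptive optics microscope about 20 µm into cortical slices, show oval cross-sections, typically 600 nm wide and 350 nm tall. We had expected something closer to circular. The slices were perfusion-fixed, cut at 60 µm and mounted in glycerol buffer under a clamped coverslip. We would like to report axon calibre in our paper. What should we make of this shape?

I wouldn't report the oval as the native shape yet. My first suspect is that the clamp has squashed the slice, followed by a compressed z scale. Real axons can be oval, but have little reason to flatten consistently parallel to your coverslip. Poor axial precision, or an uncorrected focal shift with an oil objective, would make them look taller.

Start by measuring the mounted thickness with a confocal stack, allowing for refractive index. Uniform squashing from round to your shape would leave only about 35 to 45 µm of the original 60. Then mount a neighbouring slice in the same buffer with a 120 µm spacer and no clamp, sticking it to a poly-L-lysine coated coverslip and never letting it dry. If its axons are rounder, use that mounting for your measurements. If the slice is still thin, check for shrinkage by introducing the glycerol gradually.

In the same session, test the z scale. Even in glycerol, higher-order spherical aberration left after mirror correction can weaken the astigmatism at 20 µm and make a coverslip calibration underestimate height. With the mirror correction on, step a bead at that depth through focus in 100 nm increments. If 500 nm of travel, scaled for focal shift, reads as about 300 nm, calibration explains the shape. Recalibrate with beads at depth in an index-matched gel, or use an in situ PSF model such as INSPR, and refit your existing raw data. That can fix the scale but cannot recover lost axial precision. For new recordings, increase the astigmatism with depth, using PSF simulations to find the amplitude that reproduces the coverslip curve, and repeat the bead test.

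For the paper, measure perpendicular to each axon's local axis, since oblique cuts exaggerate width. If only z was wrong, the lateral width of about 600 nm stands. If the tissue was squashed, width overestimates calibre, so use the new mounts. Should both checks pass, report both axes and the area-equivalent diameter, currently about 460 nm, as fixed-tissue values. If you cannot remount but have verified z, perimeter divided by π, about 480 nm, is a reasonable fallback because membranes bend more readily than they stretch.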